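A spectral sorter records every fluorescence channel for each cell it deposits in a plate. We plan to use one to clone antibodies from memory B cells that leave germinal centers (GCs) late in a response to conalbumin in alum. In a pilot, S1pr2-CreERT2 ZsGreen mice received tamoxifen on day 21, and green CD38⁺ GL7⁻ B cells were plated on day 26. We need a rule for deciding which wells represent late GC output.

Begin with how a memory cell turns green. The driver marks both GC cells and activated cells that become memory directly. Both routes continue late, so the GC-derived fraction, p, may be only about one half on any instrument.

A gate retaining fractions a of GC-derived cells and b of the others gives purity pa / [pa + (1 − p)b]. For switched isotypes, b is tiny but a is below one half, so purity costs most of the target. For antigen bait, b can exceed a, so purity can fall.

A better gate exploits the repeated divisions of GC cells. Once synthesis of a stable fluorescent histone stops, background-corrected signal after n divisions is F = F₀/2ⁿ. Thus n = log₂(F₀/F), and four divisions leave one sixteenth. Recording this requires a new cohort.

1. Combine S1pr2-CreERT2 and Rosa26-LSL-ZsGreen with Vav-tTA and Col1a1-tetO-H2B-mCherry. Avoid tdTomato because of spectral overlap.
2. Stop synthesis on day 18 with 2 mg intraperitoneal doxycycline, followed by six days of 1 g/L in drinking water containing 5% sucrose.
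3. Gavage tamoxifen on day 21 and harvest on days 24–31.
4. Stain B220, CD38, GL7, CD95, IgM, and IgD. Exclude doublets, dead cells, and cells bearing CD4, CD8, NK1.1, or F4/80.
5. In each mouse, take follicular cells as F₀ and CD38⁻ GL7⁺ CD95⁺ cells as the low reference.
6. Index-sort B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ cells regardless of isotype or binding. Call mCherry-low wells predominantly GC-derived and high wells GC-independent.

The derivation assumes limited division outside GCs, which vigorous extrafollicular growth would violate. Laboratories disagree on how generally this picture holds. Verify that your GC cells are nearly all dim, bright memory is almost wholly unswitched, and dim memory has more mutations and higher CD80 and PD-L2.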